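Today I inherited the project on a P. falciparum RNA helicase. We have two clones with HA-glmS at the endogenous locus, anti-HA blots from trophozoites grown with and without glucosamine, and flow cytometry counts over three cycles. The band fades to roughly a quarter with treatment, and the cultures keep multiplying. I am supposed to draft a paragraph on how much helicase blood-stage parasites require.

Writing "a quarter of normal is enough" would confuse our untreated clones with wild type. The insertion could have changed expression, and if it quadrupled it, treatment merely restores the usual amount. I cannot predict the shift here, and anti-HA cannot see the parental protein.

I will blot stage-matched parent and clones, each with and without glucosamine, using an antibody against the helicase itself, and follow growth in every arm. Multiplying the untreated clone-to-parent ratio by my remaining quarter gives the fraction of wild type. Until then, I can only report a reduction within the clones.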